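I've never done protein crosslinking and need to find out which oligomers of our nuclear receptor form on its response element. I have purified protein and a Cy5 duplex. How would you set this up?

I would crosslink, count subunits by SDS-PAGE, and run a native gel shift alongside. Try both BS3 and glutaraldehyde. Mild glutaraldehyde can keep a short duplex with the protein in SDS, so one gel may show which oligomers carry DNA. This works for p53, but needs checking for your receptor.

- Exchange the protein into 20 mM HEPES pH 7.5, 100 mM KCl, 5% glycerol and 0.5 mM TCEP. Avoid Tris, which consumes both crosslinkers, and EDTA, which can strip the zinc fingers.
- Incubate 2 µM receptor with 1 µM duplex in 20 µl for 20 minutes, adding ligand or a partner such as RXR if needed.
- Add 0, 0.1, 0.3, 1 or 2 mM BS3 for 30 minutes at room temperature. Dissolve it just before use, as it hydrolyses. In parallel, try 0.005 to 0.05% fresh glutaraldehyde for 20 minutes.
- Quench with 50 mM Tris for 15 minutes.
- Run most, unheated, on a 4 to 12% SDS gel at 4 °C. Scan for Cy5, then stain for protein and overlay. Run a little on a 5% native gel and scan that too, avoiding blue loading dyes, which fluoresce.

Include no-DNA and mutated-element controls, and check DNA retention against unfixed and probe-only lanes. Choose the lowest dose giving a clear ladder, and look for species enriched by the correct element, most likely a dimer. Count rungs, since crosslinked proteins migrate anomalously. A rung without Cy5 may simply have lost its DNA in SDS.

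If the stoichiometry remains ambiguous, SEC-MALS gives the intact complex's mass.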